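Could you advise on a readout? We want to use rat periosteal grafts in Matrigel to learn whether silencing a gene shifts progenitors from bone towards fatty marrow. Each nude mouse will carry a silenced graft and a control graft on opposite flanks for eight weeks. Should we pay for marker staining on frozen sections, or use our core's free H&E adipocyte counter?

Most people would worry about variation between hosts, but your paired flanks take care of that. My concern is that the counter recognises only an outline, and such tools collect anything shaped like their target. Biofilm software does this when it scores clumps of virus-infected bacteria that make no biofilm matrix.

Your grafts can hold round, empty spaces that are probably residual Matrigel. If silencing merely left more gel unreplaced, you could report a switch to fat that never occurred.

Pay for the staining. Run perilipin and Oil Red O beside identically handled fat, and accept only vacuoles with a perilipin rim and supporting lipid signal. Before describing the cellular cavities as marrow-like, distinguish them from inflammation by finding blood precursors, megakaryocytes and sinusoids, with native marrow for comparison.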